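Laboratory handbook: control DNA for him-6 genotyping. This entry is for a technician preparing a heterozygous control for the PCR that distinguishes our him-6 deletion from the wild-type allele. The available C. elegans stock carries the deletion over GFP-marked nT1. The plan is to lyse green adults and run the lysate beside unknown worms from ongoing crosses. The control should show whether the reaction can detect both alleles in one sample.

Use the usual nT1 stock. The source of a balanced mutant matters when judging survival: mus-81; him-6 and slx-1; him-6 homozygotes have no viable offspring if taken from nT1 stocks, although they breed if taken from hT2 stocks. A claim of complete lethality therefore needs a second derivation. This procedure makes no claim about survival. It needs only one deleted and one wild-type copy of him-6, and the green heterozygotes supply both.

1. Pick five green adults from a well-fed plate under the fluorescence microscope. The marker identifies animals carrying nT1, which provides the wild-type allele. Their non-green siblings would give only the deletion product.
2. Let the worms crawl briefly on unseeded agar. This reduces the bacteria carried into the reaction.
3. Place each worm in its own tube with 10 µL of worm lysis buffer containing fresh proteinase K. Separate tubes let you verify that both products come from a single pick.
4. Freeze at −80°C for at least 10 minutes. Freezing and thawing help to break open the animal.
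5. Incubate at 60°C for 60 minutes, then at 95°C for 15 minutes. The first incubation releases DNA, and the second inactivates the protease so that it cannot digest the polymerase.
6. Add 1 µL of lysate to the standard him-6 PCR. Include wild-type DNA, homozygous deletion DNA and a no-template reaction, which locate the two bands and reveal contamination.
7. Run the products on an agarose gel and look for both bands in the heterozygote lanes. Shorter products often amplify more readily, so adjust the conditions if the longer one is faint.
8. Label successful lysates with the strain and date, and freeze them in aliquots to avoid repeated thawing.

Once a lysate gives both bands clearly, adopt it as the heterozygous control and proceed with the unknowns.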